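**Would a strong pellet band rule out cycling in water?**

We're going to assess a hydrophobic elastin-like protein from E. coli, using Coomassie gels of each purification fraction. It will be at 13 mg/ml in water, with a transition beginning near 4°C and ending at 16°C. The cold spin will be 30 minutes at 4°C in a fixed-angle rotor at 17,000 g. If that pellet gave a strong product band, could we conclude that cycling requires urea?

**Best answer**

You'd be using one centrifuge run to classify something that is at the beginning of a gradual transition. In borderline material, what counts as "insoluble" partly reflects how long it was spun. The probable reason is that young aggregates settle slowly, so a longer run catches more.

Your band would show only that some protein sediments in 30 minutes. It could look especially alarming because pellets are often taken up in a small volume. A protein like yours can put about a third of itself there while the majority stays above, although the size of that loss is known for just one construct. You might reject water when it would serve perfectly well.

Test a shorter spin before drawing any conclusion about urea, which at 4 M can block the warm transition you need for collection. Set 2-minute and 10-minute aliquots beside the 30-minute one. Scan both fractions, correct for volume and dilution, and express the pellet as a share of their sum. Early aggregation should give a loss that shrinks with time saved, perhaps to below a fifth, whereas fully aggregated protein is unlikely to benefit. If it shrinks, stay with water and use the quickest adequate spin.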